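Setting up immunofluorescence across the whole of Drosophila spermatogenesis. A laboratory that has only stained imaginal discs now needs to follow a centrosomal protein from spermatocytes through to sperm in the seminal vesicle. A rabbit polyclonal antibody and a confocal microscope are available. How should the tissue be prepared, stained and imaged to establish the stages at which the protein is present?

I would use methanol-fixed squashes, preparing testes and seminal vesicles separately so mature sperm are unambiguous. Disc-style whole mounts preserve anatomy, but antibodies penetrate late stages poorly.

Choose an alpaca VHH nanobody or chicken IgY anti-rabbit secondary. Most goat and donkey IgG secondaries label the mature sperm's centriolar region by themselves, making a lost protein appear to persist.

1. Dissect in PBS, taking testes from newly eclosed males and vesicles from males kept without females for three to five days.
2. Tear open three to five pairs on a poly-L-lysine slide, add a siliconized coverslip and wick away buffer to flatten gently.
3. Freeze in liquid nitrogen, flick off the coverslip and fix in methanol at −20 °C for 10 minutes. Try 4% formaldehyde in parallel, since epitopes differ.
4. Permeabilize in PBS with 0.1% Triton for 10 minutes and block in 3% BSA for an hour.
5. Apply primary overnight at 4 °C, trying 1:200 and 1:1000, then secondary at 1:500 with DAPI for an hour. Wash three times after each and mount in antifade.
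6. Collect 0.3 µm stacks with a 63× oil objective, staging by nuclear shape and scoring at least five males.

Locate centrioles with Ana1-GFP in earlier stages and Poc1B-GFP in mature sperm, which lose Ana1. Include no-primary and nonimmune rabbit IgG slides and, ideally, mutant or RNAi tissue, because rabbit sera can stain centrosomes nonspecifically. Check these controls on mature sperm too, since earlier stages can look clean.

Many centrosomal proteins disappear during spermiogenesis, but epitopes also become inaccessible, so confirm both negative and positive sperm with a tagged version of your protein.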